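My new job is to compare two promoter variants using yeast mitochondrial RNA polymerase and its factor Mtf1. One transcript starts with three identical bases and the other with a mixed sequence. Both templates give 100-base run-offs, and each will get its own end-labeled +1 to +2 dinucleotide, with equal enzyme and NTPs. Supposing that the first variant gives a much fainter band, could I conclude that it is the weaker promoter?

Changing the promoter here also changes the primer, and one of those primers lies within a repeat. A couple of base pairs can re-form one position along in such a stretch, and label may then end up in products that never mature. A faint band could mean either few starts or poor use of the primer.

So my first variant might be marked down unfairly. I know that at the human light-strand promoter, which also opens with a triple repeat, the dinucleotide slips or yields a dead end. With yeast enzyme that is only a suspicion, but it is enough to stop me drawing the conclusion.

In the human system, the answer is the 5′-phosphorylated +1 to +3 trimer, homopolymer though it is, while the apparently anchored +2 to +4 trimer primes poorly. As the reason is unknown, I must retest. I'll order +1 to +3 trimers for both variants. On the repeat template, I'll give dimer and trimer the repeated nucleotide alone, watching for a ladder, and separately the +4 nucleotide, which should extend the trimer by one base. Then I'll compare full-length yields with all four NTPs and saturating primer, to see whether the gap between promoters survives the change.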